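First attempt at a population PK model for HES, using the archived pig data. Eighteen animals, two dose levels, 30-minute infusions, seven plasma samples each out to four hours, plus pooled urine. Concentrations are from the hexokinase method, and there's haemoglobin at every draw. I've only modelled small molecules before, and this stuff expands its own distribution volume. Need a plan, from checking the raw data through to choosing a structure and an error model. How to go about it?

I'd start with a conventional mixed-effects model, then test whether haemoglobin-driven volume expansion improves it.

1. Check actual doses, times, urine volumes and quantification limits. Confirm that free glucose was subtracted and the infused HES was the calibrator. Even then, expect low readings, because hexokinase detects only unsubstituted glucose and circulating HES becomes more substituted, mostly during infusion. Reassay any stored plasma and urine for total glucose after hydrolysis, using o-toluidine.
2. Plot individual log concentrations, dose-normalised curves and haemoglobin. Flag abrupt haemoglobin rises, since pigs contract their spleens.
3. Fit one and two compartments with zero-order input, using FOCE-I or SAEM. Scale by weight, and limit random effects to clearance and central volume.
4. Calculate relative plasma volume as (Hb0/Hb − Hct0)/(1 − Hct0), correcting for sampling losses. Interpolate it, multiply baseline central volume by it, and write the equations in amounts. Don't also dilution-correct concentrations. To simulate new regimens, model haemoglobin jointly instead.
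5. Fit urinary amounts to separate renal from other loss. If pooled across animals, use urine only as a mass balance check.
6. Start with proportional error, adding an additive term if low concentrations need it. Give urine its own error.
7. Compare residuals, dose-stratified visual predictive checks and bootstrap intervals, keeping fixed volume if it predicts equally well.

Without reassay, report clearance and volumes as probably overestimated. For 130/0.42, test sensitivity by raising all post-infusion concentrations 15 to 30%, including the peak.

An apparent second compartment may reflect small molecules being excreted first, so try clearance declining with time as an alternative. Four hours of data won't establish the terminal half-life or tissue storage.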